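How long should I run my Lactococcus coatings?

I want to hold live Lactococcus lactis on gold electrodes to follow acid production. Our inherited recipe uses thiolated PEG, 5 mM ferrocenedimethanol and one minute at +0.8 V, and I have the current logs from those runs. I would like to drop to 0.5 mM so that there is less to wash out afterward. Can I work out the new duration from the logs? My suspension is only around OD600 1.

The logs cannot give you that duration, because at 0.5 mM there may be no practical duration that works. Find out how much mediator your live suspension needs before touching the timer.

Integrating the current counts all the mediator you oxidize, whatever happens to it next. Cells probably reduce part of it, after which the electrode oxidizes it again. Only the supply left over makes crosslinks, and almost nothing may be left at low concentration.

For E. coli on ITO, expect trouble below roughly 2 mM, even at your density. That boundary comes from a single formulation, the explanation is unconfirmed, and runs much beyond two minutes are untested. Here is how to find the boundary for Lactococcus on gold.

1. Keep 5 mM at +0.8 V as your reference. Prepare 0.5, 1, 2 and 3 mM mixtures too, all containing cells.
2. Tag around 0.1% of the PEG in a color that contrasts with your cell stain, or you will miss unoccupied gel.
3. Wait equally long after every filling, because settled cells inflate the counts. Deposit for 10, 30, 60 and 120 s.
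4. Wash, collect confocal stacks, and extract gel height and trapped cell number.
5. Graph each against Q = ∫I dt, keeping concentrations apart. Where charges overlap, compare the coatings alongside Q/(area × time), the mean current density.
6. Treat flat height with climbing charge as a call for more mediator. Turning up the potential is unlikely to help. Try inert beads of similar size in place of cells, since a gel then suggests cellular interference.
7. Pick a concentration comfortably clear of failure, and only then vary duration. The E. coli guide at 5 mM is about 60 µm in 60 s, with roughly square-root growth and rarely more than 100 µm.

Deal with leftover mediator by adding rinses.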